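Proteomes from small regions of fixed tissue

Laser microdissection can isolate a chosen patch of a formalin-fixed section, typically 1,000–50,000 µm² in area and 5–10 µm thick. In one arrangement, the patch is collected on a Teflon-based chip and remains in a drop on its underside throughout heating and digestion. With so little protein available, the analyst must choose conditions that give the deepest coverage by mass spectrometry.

A hanging droplet is bounded mostly by air, and its only solid contact is a small area of low-adhesion material. Little protein is therefore likely to be lost by adsorption. Dodecyl maltoside (DDM), routinely added to prevent such losses in plastic, has little to offer, and it reduces the surface tension that supports the drop. One might expect a small dose to be ideal, but identifications generally peak at zero and decline from there. Late addition is also harmful, so instability during heating cannot readily explain everything.

Begin by covering the tissue with 13 µL of detergent-free 25 mM triethylammonium bicarbonate, which is a better starting strength than 100 mM. For collection directly into liquid, allow for evaporation by dispensing 15 µL and finishing within 40 minutes. Place the chip face down on a prechilled 96-well plate, so that each well becomes a humid chamber. Give it 40 minutes on a 90 °C block with the lid off, followed by five minutes of cooling. The drops should stay attached and shrink by only about 1 µL.

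Next, introduce 2.5 µL of trypsin/Lys-C at 5–10 ng/µL, choosing the lower value for five cells or fewer. Digest for an hour at 37 °C in the hanging drop, as digestion on the C18 tip can forfeit about half the identifications. Quench with 1 µL of 10% formic acid and transfer into conditioned C18 tips at 800 × g for one minute. Leave fixed cysteine alkylation out of the search.

The evidence for omitting DDM is narrow, and not every laboratory finds the same. Test it on your material with at least five matched regions per condition, separate searches, and reagent and empty-membrane blanks. Compare identifications, coefficients of variation and missed cleavages, especially for very small inputs or membrane-focused work. The advice does not extend to tubes, ordinary plates or nanolitre single-cell workflows.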